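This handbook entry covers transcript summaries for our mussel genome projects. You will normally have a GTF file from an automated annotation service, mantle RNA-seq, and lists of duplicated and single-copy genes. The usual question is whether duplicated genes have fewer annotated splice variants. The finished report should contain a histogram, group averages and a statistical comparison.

The gene models come from automated software, which may restrict how many variants it saves per gene.

1. Tabulate distinct transcripts per gene in the untouched GTF, because subsets can disguise where the distribution ends.
2. Look for a sudden stop at a low or round value, particularly a crowded one. Repeat this for each species and release, consulting long reads if available. If the tail fades into isolated high values, analyse all genes normally.
3. If there is a ceiling, mark the final bin "this many or more" and give each group's fraction there. Plain averages would conceal unequal undercounting.
4. Omit ceiling genes from the duplicated, single-copy and background means alike, so that all cover the same range. State that restriction, because exclusion lowers means and is not a proven remedy for bias. Retain these genes for expression work.
5. Apply identical filters to the groups, then run a permutation Wilcoxon test within expression bins, so that similar genes are compared. Do this with ceiling genes omitted and with them tied at the top. Report any disagreement, since it shows that ambiguous counts decide the answer.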